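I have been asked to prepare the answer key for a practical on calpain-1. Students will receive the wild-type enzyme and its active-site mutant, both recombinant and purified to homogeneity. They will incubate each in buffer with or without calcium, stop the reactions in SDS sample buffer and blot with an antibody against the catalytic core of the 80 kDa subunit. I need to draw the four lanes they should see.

Could the mutant still be cut? That can happen in cells, because inactivation removes only self-cleavage and leaves the protein exposed to other proteases. These tubes contain purified enzyme in buffer, however, so nothing else is there to cut it. The usual prediction holds.

I will draw an intact 80 kDa band for both proteins without calcium. With calcium, I will show the wild type converting to smaller autolytic products while the mutant stays at 80 kDa. The key will attribute the difference to calcium-dependent self-cleavage.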